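A water analyst would naturally assume that a brown well in a Legiolert tray contains *Legionella pneumophila*, since the test is sold to detect it. Other bacteria can give the same colour, however, and if one settles in an outlet, its growth is repeatedly recorded as *Legionella*.

A physiologist might similarly trust the G42 mouse line, which labels fast-firing inhibitory neurons in the neocortex. In the piriform cortex it labels slower cells with quite different electrical properties. Each tool has a reputation for selectivity that extends beyond the places where it was earned.

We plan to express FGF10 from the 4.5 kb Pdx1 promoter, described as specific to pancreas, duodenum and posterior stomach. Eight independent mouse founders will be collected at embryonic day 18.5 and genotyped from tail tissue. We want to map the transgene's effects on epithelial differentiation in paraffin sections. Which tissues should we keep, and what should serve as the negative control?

This job also depends on a list of what a tool selects, and such lists omit whatever the original survey missed.

| Tool | Expected target | Also selected |
|---|---|---|
| Legiolert | *L. pneumophila* | Other bacteria |
| G42 | Fast-firing neurons | Slower piriform neurons |
| Pdx1 promoter | Pancreas and adjoining gut | Early lung |

Following the published list would understate the affected territory. Unlike a passive label, moreover, this construct acts on the cells it selects. Pdx1 activity in lung is normally faint and brief, but FGF10 probably preserves the progenitors that have it, making expression last. Expect severe lung malformation in about half of founders, sometimes in only one lobe.

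Keep the lung from every founder, along with pancreas, stomach and duodenum. Section all five lobes at several levels and record them separately. Confirm local production by transgene-specific RT-PCR and in situ hybridization, and use nontransgenic littermates as the negatives.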